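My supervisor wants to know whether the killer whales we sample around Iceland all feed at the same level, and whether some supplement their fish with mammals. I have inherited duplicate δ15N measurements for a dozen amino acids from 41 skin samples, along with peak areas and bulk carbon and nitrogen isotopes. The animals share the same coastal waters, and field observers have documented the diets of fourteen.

I need an equation that suits whale skin. The familiar glutamic acid–phenylalanine one assumes more separation per trophic step than these animals show, leaving them about two levels short. Proline gives reasonable answers in Norwegian killer whale skin, but it lacks support from controlled feeding, performs unevenly across labs and can misrank species. Iceland needs its own check.

First I'll plot duplicate disagreement against peak area and discard everything below the size where the pairs start to diverge.

Next I'll take the fourteen documented animals and calculate TP = 1 + (Pro − Phe − 3.1)/4.5. Here 3.1‰ is the offset in primary producers and 4.5‰ is the enrichment per step. Each result should lie near one plus the diet-weighted average TP of that whale's prey. Everything hangs on this comparison, and if it fails badly I won't trust the estimates.

Otherwise, I'll extend the same constants to everyone. The uncertainty is SD = √[sPro² + sPhe² + 1.7² + (2.2 × (TP − 1))²]/4.5, where sPro and sPhe are our analytical standard deviations. That is about 1.5 levels at TP 4. Since much of it is common to one population and tissue, I'll keep comparisons inside this set. I'll also rerun with 5.5 as the divisor, remembering that it was fitted to fish-eaters after the fact.

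High phenylalanine needn't mean a whale fed elsewhere. I'll regress phenylalanine plus lysine against bulk δ13C and δ15N. Strong relationships would suggest different baselines, while weak ones among these neighbours would favour trophic enrichment.

Occasional mammal meals can escape both TP and skin threonine. For those, I'll cluster untransformed alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine values with Euclidean distance and complete linkage, naming the groups from the documented whales. My write-up must allow for some wrong assignments and explain that skin records only recent months.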